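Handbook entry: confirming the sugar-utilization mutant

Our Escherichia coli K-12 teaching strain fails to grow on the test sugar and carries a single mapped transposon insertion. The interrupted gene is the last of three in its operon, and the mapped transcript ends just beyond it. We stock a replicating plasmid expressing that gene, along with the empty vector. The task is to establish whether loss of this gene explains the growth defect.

Plasmid rescue can mislead when an insertion silences later genes, because recombination between plasmid and chromosome may switch them back on. Here the interrupted gene ends the transcript, so there are no later genes to restore. Ordinary complementation is appropriate, without downstream expression assays or junction PCR.

1. Transform the mutant separately with the expression plasmid and the empty vector. Give the parent the empty vector too, so that all strains experience the same selection.
2. Purify several colonies from each transformation, so that one unusual clone cannot decide the result.
3. Wash the cells and inoculate minimal medium containing the test sugar at equal starting densities. Washing removes nutrients that could support misleading growth.
4. Run parallel cultures on a carbon source the mutant can use, to confirm that every strain is healthy.
5. Compare the growth curves. If the gene restores growth and the empty vector does not, attribute the defect to that gene. If rescue fails, check expression from the plasmid before looking for a second mutation.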